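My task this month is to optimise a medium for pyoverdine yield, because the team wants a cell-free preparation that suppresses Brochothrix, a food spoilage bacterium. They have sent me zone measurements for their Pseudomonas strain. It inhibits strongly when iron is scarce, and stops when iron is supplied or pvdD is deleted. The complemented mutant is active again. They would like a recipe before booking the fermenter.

I could raise the yield and still lose the activity. Their results all concern one pathway, which might also support a different antimicrobial. Before optimising, I will put HPLC-checked pyoverdine on their Brochothrix agar at doses around the strain's own output, with solvent and iron-saturated controls. I will also compare extracts from several low-iron recipes on that agar, watching for high pyoverdine with little inhibition. Yield becomes my target only if realistic doses match their zones and the activity purifies with pyoverdine. Failing that, I will choose the medium by bioassay.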